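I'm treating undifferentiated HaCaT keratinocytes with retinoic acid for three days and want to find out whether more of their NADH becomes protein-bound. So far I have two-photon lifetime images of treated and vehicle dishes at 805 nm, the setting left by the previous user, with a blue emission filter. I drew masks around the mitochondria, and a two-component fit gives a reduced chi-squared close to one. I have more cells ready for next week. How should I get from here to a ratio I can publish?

Use next week's cells to reimage at 720–750 nm, collecting around 450–470 nm. That change matters most. Your cells are rich in keratin even before they differentiate, and it emits in the NADH band with a lifetime of about 1.5 ns, within the bound NADH range. Its contribution grows steeply from about 780 nm and may dominate at 805 nm. Your chi-squared cannot reveal this, and your masks include filaments overlapping the mitochondria.

1. Settle the exact wavelength by stepping from 725 to 810 nm on NADH, keratin, and a mixture of both. Do the same with your HaCaT cells and with fibroblasts. If the HaCaT lifetime approaches 1.5 ns while the fibroblasts stay lower, suspect keratin. Image every dish at one setting below that upturn.

2. Fit a₁exp(−t/τ₁) + a₂exp(−t/τ₂), convolved with your instrument response. Don't rely on a third term to pull keratin out.

3. Compare treated and vehicle distributions of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂). This is more repeatable than the separate parameters, though keratin still contributes.

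4. Publish a₁/a₂ only as an apparent free-to-bound ratio. If keratin provides a fraction k of the slow amplitude, you measure roughly (1 − k) times the real ratio, and k is unknown in cells.

5. Blot for keratins in both conditions. Retinoic acid can change their expression, which could look just like a change in NADH binding.

6. If you can, knock down keratin 5 or 14 beside a non-targeting control. A shorter τm at your chosen wavelength would suggest that some keratin signal remains. Knockdown can also affect metabolism, pH, or viscosity, so don't turn the difference into a correction factor.

Support for this approach comes mostly from solutions and monolayers, so let your own sweep guide you. If keratin abundance moves along with the lifetime, these images alone cannot establish a metabolic effect.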